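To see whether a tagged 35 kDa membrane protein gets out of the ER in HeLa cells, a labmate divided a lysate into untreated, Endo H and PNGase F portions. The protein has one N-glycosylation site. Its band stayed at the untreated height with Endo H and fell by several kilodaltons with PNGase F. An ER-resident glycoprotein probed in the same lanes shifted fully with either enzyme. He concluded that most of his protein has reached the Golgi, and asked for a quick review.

Results like these arise when Golgi enzymes remodel a high-mannose glycan into a form that Endo H cannot cut. PNGase F still removes the mature mammalian glycan, so only that lane shows a drop.

There is a subtlety in such blots when Endo H does cut. It leaves one GlcNAc attached, which can keep a small membrane protein slightly above its PNGase F product. Anyone trying to distinguish one sugar from none then has to check whether the two digests separate on their gel.

Here, the Endo H band is level with the untreated band. The glycan was never cleaved, so there is no one-sugar product to consider, and the large distance between the digest lanes reflects a whole glycan. The ER-resident control shows that Endo H was active in that very tube.

His conclusion stands without further calibration. He should present all three lanes with the control, and describe the protein as Endo H-resistant and PNGase F-sensitive, consistent with transport at least as far as the medial Golgi.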